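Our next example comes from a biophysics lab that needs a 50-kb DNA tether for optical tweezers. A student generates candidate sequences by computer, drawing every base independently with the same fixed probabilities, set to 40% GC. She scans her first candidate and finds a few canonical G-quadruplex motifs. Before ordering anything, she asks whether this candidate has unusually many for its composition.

With a natural chromosome this AT-rich, we would worry about long G-rich regions. A global shuffle flattens them and so predicts too few motifs. But think about how she made the sequence. The same probabilities applied at every position, so any local richness is just sampling noise, which shuffled copies reproduce equally well.

The ordinary test is therefore right. She shuffles the entire tether a thousand times, keeping dinucleotides, and searches both strands. She counts the copies that equal or exceed her candidate, adds one, and divides by 1,001 to obtain p.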